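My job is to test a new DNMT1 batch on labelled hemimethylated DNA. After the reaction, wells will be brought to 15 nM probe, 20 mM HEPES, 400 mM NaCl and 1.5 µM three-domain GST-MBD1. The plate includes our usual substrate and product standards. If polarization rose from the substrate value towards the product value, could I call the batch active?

I'm relying on a many-handed binder to choose between similar molecules. Such proteins can catch both by charge alone, which is probably why this one can show essentially no methylation preference at 150 mM NaCl. Substrate would then look like product.

That requires poorly screened charges, though. My wells end up at 400 mM with 1.5 µM reader, just where it distinguishes fully methylated from hemimethylated DNA. That salt also frees the probe from DNMT1. Experience varies among labs, but checking that the routine standards separate covers that.

So yes, a rise would mean activity. I'll run the plate as written and estimate conversion from the standards.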